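Does adding calcium strengthen a platelet test? In citrated blood that has rested for half an hour, saline with calcium gives more clumping than plain saline in response to an activating peptide. Minutes after collection, the order appears to reverse, for unknown reasons. A comparison made under one condition need not hold under another.

Consider a case from fish embryology.

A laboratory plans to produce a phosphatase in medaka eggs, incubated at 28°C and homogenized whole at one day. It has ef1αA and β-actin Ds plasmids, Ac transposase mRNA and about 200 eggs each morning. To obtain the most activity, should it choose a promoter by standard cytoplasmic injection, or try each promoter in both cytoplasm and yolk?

The promoters correspond to the two salines, and injection site to the waiting time. The cases share a pattern, with no common mechanism implied. The first design would show a tie, suggest that either plasmid will do, and leave about 70% of the attainable activity uncollected.

The second design is better. Yolk injection raises ef1αA activity about 3.5-fold but slightly lowers that of β-actin, opening a fivefold gap. Expression in the yolk syncytial layer may be responsible, though this is unproven.

Inject 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac mRNA, adding a quarter more eggs to the yolk groups because fewer survive. Rank by lysate activity. Once the phosphatase confirms the gain, produce it with ef1αA in yolk.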